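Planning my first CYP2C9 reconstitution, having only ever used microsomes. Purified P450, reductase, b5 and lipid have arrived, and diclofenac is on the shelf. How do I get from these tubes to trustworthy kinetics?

Start with P450, reductase and b5 at 1:2:1, measuring 4'-hydroxydiclofenac.

1. Quantify P450 by CO difference spectrum.
2. Mix the concentrated proteins with sonicated lipid, typically DLPC, for 30 minutes on ice. Keep order and timing consistent.
3. Dilute to 10 nM P450 and 30 µg/mL lipid in 50 mM potassium phosphate, pH 7.4.
4. Add 0.5 to 100 µM diclofenac, keeping solvent below 1%. Warm to 37 °C and start with 1 mM NADPH.
5. Quench at five minutes with acidified acetonitrile containing internal standard, then run LC-MS.

Before fitting triplicates, confirm linearity with time and enzyme, conversion below 10%, and clean blanks without NADPH. Expect a low micromolar Km, and use your microsomes as a positive control. If turnover is poor, titrate reductase upwards first.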